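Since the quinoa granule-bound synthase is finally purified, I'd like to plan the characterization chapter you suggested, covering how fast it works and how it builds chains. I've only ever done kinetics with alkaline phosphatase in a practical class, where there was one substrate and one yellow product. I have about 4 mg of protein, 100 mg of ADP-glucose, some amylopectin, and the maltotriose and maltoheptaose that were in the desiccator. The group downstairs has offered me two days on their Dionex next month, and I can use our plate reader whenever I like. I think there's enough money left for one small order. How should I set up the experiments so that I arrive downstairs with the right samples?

Do the plate kinetics first, because the rates tell you when to stop your Dionex samples. Order pyruvate kinase/lactate dehydrogenase, phosphoenolpyruvate and NADH, which report ADP release at 340 nm, plus a little maltooctaose. Granule-bound synthase may only hold chains between additions (processivity) from about eight glucoses, making maltoheptaose borderline, though quinoa's threshold could differ.

Try 100 µL at 30 °C and pH 8, with magnesium, potassium, 1 mM ADP-glucose and 1 to 10 µg enzyme. Check that doubling enzyme doubles the rate, then vary each acceptor and the donor separately, including blanks lacking enzyme or acceptor.

For the Dionex, omit the coupling reagents and use maltotriose and maltooctaose separately at 1 mM, with and without amylopectin. Boil and freeze aliquots at roughly 0.02, 0.1 and 0.3 mM glucose transferred. Early ladders suggest processivity, while single additions indicate release at that length. Faster-reacting products also give ladders, so compare with what your measured rates predict for release after every addition. Duplicates, blanks and standards make about 32 injections, so run the earliest time points first.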